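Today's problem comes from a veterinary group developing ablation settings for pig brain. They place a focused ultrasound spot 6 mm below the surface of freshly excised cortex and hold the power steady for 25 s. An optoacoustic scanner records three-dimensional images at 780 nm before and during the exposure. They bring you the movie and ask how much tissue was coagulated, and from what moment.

Most of you would look for a steepening climb that peaks at switch-off. You could miss the lesion's center entirely. Warming does lift the signal, but coagulation adds scattering, which probably keeps light out. The center then dims with the ultrasound still running, and its neighbors can overtake it. So ask where the climb was broken.

Express every voxel as fractional change from its 10 s baseline median, rejecting any that decline from the outset. Pool them into ellipsoidal shells half a millimeter thick, stretched along the beam by h, the focus's length divided by its width. When the innermost curve turns down, damage has probably begun.

Now fit each shell with A(1 − exp(−t/τ)). Leave out cooling, which also lowers the signal. A rise above noise, followed by an interruption, with R² under 0.95, counts as lesion. Put the outermost such shell's inner and outer lateral radii into (4/3)πhr³ for a coarse volume range.

Laboratories don't all find this behavior. Check its direction and your cutoff against stained pig sections, and make sure unheated regions hold steady.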